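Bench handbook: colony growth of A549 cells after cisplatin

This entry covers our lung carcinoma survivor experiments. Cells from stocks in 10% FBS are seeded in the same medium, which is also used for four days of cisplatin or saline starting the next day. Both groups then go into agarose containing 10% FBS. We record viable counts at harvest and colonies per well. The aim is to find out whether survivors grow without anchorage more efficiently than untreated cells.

Use the ordinary comparison of drug against vehicle. An additional parental control is called for when cells spend the days before harvest in reduced serum, which can depress colony formation even in full-serum agar and make treatment seem to confer a new ability. Here the cells remain in 10% FBS throughout. The saline arm is already both serum-matched and in full serum, so two arms are enough.

1. Seed both arms from one stock and change their medium on the same schedule, so that handling does not differ between them.
2. Harvest both in the same way into medium with 10% FBS, and disperse them to single cells. Clumps can later be mistaken for colonies.
3. Keep large, granular survivors in the sample. They can form colonies in agar even when they grow poorly on plastic, so excluding them could understate the result.
4. Count viable cells three times per arm. Cisplatin leaves dead cells behind, and plating by total count would put too few living cells in the treated wells.
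5. Set 50 µL of 1% agarose in each well of a 96-well plate. Overlay 5,000 viable cells in 100 µL of 0.35% low-melting agarose, in triplicate, with 10% FBS in both layers. The base keeps cells from attaching to the plastic.
6. Score both arms on the same day, 10 to 20 days later, with one size cutoff, so that the counts are comparable.
7. Inspect the saline wells first to confirm that the assay worked. If they are unexpectedly empty, check viability, the gel, and the stock's ability to grow in agar.
8. Divide colonies by viable cells plated, and report cisplatin efficiency minus saline efficiency. A positive difference that holds across independent experiments shows that survivors form colonies more efficiently under these conditions.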